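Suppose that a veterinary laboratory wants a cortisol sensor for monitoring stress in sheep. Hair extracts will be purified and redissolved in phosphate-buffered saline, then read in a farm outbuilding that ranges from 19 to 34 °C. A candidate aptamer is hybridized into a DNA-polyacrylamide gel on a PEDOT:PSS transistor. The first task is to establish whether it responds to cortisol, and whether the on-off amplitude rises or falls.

A single bench measurement cannot settle either question, because the direction of the response can depend on temperature. In these gels, cortisol can lower the amplitude near 20 °C, have no significant effect at 25 to 30 °C, and raise it near 35 °C. The aptamer still binds in solution at the silent temperatures. Reversal is known for just two sequences, and this whole pattern for one, so each candidate needs its own test.

Measure at about 21, 25 and 35 °C and at the working temperatures, including the outbuilding's lowest. Apply one near-saturating dose, well above the solution dissociation constant because immobilization can weaken apparent affinity. Record the change with its sign. Each result should repeat while vehicle-only and nonspecific DNA controls stay flat.

Where the response disappears, use isothermal titration calorimetry at that temperature. A curve clearly distinct from the dilution control shows that the free aptamer binds.

Adopt one polarity only if it holds throughout the working range. Otherwise, although the remedy is unproven, first try thermostatting the sensor at a responsive temperature and calibrating it there.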